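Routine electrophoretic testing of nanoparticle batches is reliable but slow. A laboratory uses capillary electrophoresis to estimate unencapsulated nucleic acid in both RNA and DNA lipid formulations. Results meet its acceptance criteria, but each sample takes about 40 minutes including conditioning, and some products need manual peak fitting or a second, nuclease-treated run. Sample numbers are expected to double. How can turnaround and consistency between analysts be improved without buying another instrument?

The best first step is to shorten the conditioning and run time while standardising integration. Doubling throughput means reaching about 20 minutes per sample or running more unattended hours, and a combination is usually easiest. A week's log of rinsing, separation, repeats and analysis time will show where most can be saved.

- Reserve full conditioning for the start of a sequence. Try two to three minutes of buffer between injections, with a stronger wash every five to ten samples. Check carryover and migration drift, since lipids foul capillaries.

- Shorten the separation. End the run soon after the last relevant peak, then try a shorter capillary or higher voltage, staying where current rises linearly with voltage. Short-end injection is faster still, but suits only products with resolution to spare.

- Run overnight with cooled samples, fresh buffer vials every ten or so injections and bracketing controls. Establish how long diluted samples hold, as leakage in the tray looks like poor encapsulation, and put RNA products first.

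- Lock one processing method per product, with fixed baseline rules and windows relative to an internal standard. Allow manual changes only for defined reasons, and test the rules by having all analysts process the same 20 archived traces.

- Improve the separation for products that need fitting. If these are the DNA products, check the polarity: under normal polarity with pressure, free plasmid can overlap the particles even where mRNA resolves. Try a neutral coating and reversed polarity (about −10 kV, 0.6 psi forward), which should bring free DNA out first, and confirm by spiking each product. Otherwise, smaller injections or less pressure assistance may resolve the overlap, and a slightly longer run is worthwhile if it eliminates the nuclease run. Where digestion remains necessary, prepare it in advance and queue both runs together.

Keep RNA and DNA methods separate, ideally on dedicated capillaries, because they may need different polarities, plasmid forms complicate the peak pattern and nuclease carryover threatens RNA.

If capacity is still short and a plate reader is available, move development and in-process samples to RiboGreen or PicoGreen with and without detergent, keeping electrophoresis for release and unusual results. Before adopting any change, compare it with the current method on batches spanning the range, including some near the specification limit.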